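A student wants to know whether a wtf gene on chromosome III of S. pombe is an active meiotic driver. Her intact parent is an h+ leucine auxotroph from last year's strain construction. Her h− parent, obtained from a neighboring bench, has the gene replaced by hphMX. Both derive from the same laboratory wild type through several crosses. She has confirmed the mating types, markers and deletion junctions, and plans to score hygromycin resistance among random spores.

**Question 1. What remains to be verified before mating, and how?**

She must check the driver's closest paralogs in both actual parents. Gene conversion during an ordinary cross can turn a paralog into an antidote, so related stocks may differ in ways that weaken or hide drive.

She should rank the other wtf genes by protein similarity to the target's poison, including imperfect matches. Antidote-only genes, which lack the short poison transcript or its start codon near exon 2, take priority. She should amplify the target and candidates from unique flanks and Sanger-sequence them entirely, or use long reads if there are many. Band sizes miss substitutions, and short reads can be misassigned. She then aligns each allele to its reference, the other parent's allele and the driver, checking for copied tracts, especially in the last exon, and comparing repeat counts and C-terminal residues. Even one seven-residue repeat can matter.

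**Question 2. If a paralog looks converted, how can she test its effect?**

She should use another verified stock or delete the locus in both parents, then compare crosses with and without it. Transmission T in the clean cross gives the fraction of unprotected spores killed, k = 2 − 1/T.

A fully effective suppressor predicts T = 1/[2 − k(1 − p)], where p is the fraction of driver-free spores inheriting it. This equals the recombination fraction r if only the intact parent carries it, 1 − r if only the deletion parent does, and 1 if both do. She should estimate r from driver-bearing spores alone, because killing distorts the rest. If k were 0.9 and the loci unlinked, she would expect about 90% without the suppressor, 65% with it in one parent and 50% with it in both. In the double heterozygote, spores lacking both genes should be scarce.

**Question 3. Would clean sequences and 50% transmission prove inactivity?**

No, because the screen misses unrelated suppressors. She should first test a single integrated copy in a divergent isolate against an empty-vector control. Laboratory evidence for converted suppressors rests on one traced event, so she cannot assume they are either common or negligible.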